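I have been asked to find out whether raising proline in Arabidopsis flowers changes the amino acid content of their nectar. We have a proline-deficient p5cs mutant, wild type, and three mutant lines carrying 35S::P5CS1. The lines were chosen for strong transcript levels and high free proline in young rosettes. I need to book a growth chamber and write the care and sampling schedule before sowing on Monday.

My question concerns flowers, yet everything I know about these lines comes from leaves. Expression of 35S-driven P5CS can collapse around flowering, apparently through silencing, and take proline down to the mutant level. On plain water I might compare two equally deficient sets of flowers. If I rejected every line that faded, I could lose all three.

So I will water with 100 mM NaCl (5.84 g per liter) twice weekly, from the onset of flowering to the last collection, however good the rosettes look. This can bring floral proline back to roughly the unstressed wild-type level.

Each genotype gets salted and unsalted trays. Salt induces native P5CS1 and might alter nectar itself, so my key control is the salted untransformed mutant. I will assay at least three inflorescence samples per group. Unchanged nectar means something only if salted transgenics clearly exceed that control and approach unstressed wild type.

I will sample flowers formed during treatment and reduce the dose if wild-type pollen suffers. The regime rests on one group's work, so my own proline readings must confirm it.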